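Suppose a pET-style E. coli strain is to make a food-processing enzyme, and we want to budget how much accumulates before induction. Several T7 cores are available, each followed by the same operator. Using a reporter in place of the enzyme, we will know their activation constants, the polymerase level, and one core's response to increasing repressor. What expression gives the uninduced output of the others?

Define drive x as polymerase level divided by activation constant. Competition with repressor R gives β + αx^m/[1 + x^m + (R/K_R)^n], which approaches background β as R grows. Real T7 promoters retain an operator-dependent excess that increases with drive. Since it survives saturating repressor, it belongs outside the fraction: add δx. The floor becomes β + δx, so δ = (floor − β)/x for that repressor and operator arrangement, with β measured without polymerase. This is established for plasmid reporters, and pET-style overexpression needs checking. Test a very different core, keeping δ if its floor matches and otherwise measuring each construct.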